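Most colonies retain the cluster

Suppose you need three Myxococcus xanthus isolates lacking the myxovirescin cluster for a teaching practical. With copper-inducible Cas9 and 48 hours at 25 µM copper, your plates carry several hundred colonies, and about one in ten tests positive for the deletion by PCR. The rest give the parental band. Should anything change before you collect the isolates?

Most people would simply pick more colonies, and that is right here. A brief pulse of high copper is worth trying when a guide gives no deletions under mild induction, because it rescues some such guides. Yours already gives about one in ten, which is what a good guide delivers, and the parental majority is normal. Screen about 60 colonies, adding more if necessary. Purify the positives, then check by PCR that the deletion junction is present and an internal cluster fragment is absent. Freeze three confirmed isolates and leave the guide and induction unchanged.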